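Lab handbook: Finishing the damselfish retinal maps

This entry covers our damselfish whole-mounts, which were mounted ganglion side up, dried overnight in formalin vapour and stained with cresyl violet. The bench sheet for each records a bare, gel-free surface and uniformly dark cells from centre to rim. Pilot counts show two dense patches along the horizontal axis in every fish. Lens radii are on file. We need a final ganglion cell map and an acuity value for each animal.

1. Accept these slides for counting as they are. A patchy axis is suspect when residual vitreous weakens central staining, because missed cells can make a streak look fragmented and lower its peak. The bench sheets show clean surfaces and uniform staining, so that cause is absent and no replacements are needed.

2. Count about 200 sites on a regular grid across each retina. Aim for a coefficient of error below 0.1, so that sampling noise stays small.

3. Include displaced amacrine cells if you cannot distinguish them, and say that you did. Avoid subtracting a fixed proportion. In reef fish they lie mainly outside the specialised regions, so doing that tends to understate the peak.

4. Resample the densest regions at half the grid size, because the coarse grid may straddle the maximum. Record the highest density as D, in cells/mm².

5. Draw the density map. If the full counts bear out the two patches, report them as separate specialisations, since peaks that recur in preparations of this quality can be taken as real.

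6. Multiply the lens radius in millimetres by 2.55 to estimate the focal length f. Then calculate a = arctan(1/f) in degrees. This converts one millimetre of retina into visual angle.

7. Calculate acuity as √D/(2a) cycles/degree. The square root gives cells per millimetre, and the factor of two reflects the two cells needed to resolve one cycle.

8. Compare the outcome with cone maps and related species, allowing for body size, to put it in context. Shallow reef fish typically fall between 4 and 27 cycles/degree.

9. Label the value as anatomical acuity and list any behavioural estimate beside it. The distinction matters because fish usually resolve less detail in behavioural tests than their cell spacing predicts.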